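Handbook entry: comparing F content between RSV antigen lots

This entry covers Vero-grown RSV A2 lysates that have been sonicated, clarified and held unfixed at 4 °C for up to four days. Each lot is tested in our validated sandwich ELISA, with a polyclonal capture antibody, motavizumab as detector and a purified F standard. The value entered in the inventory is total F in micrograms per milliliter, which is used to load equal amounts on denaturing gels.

Most people would simply read each lot against the standard curve, and that is correct here. Sonication and refrigeration deplete prefusion F, which matters when results depend on that shape. This assay measures total F, and motavizumab binds both conformations.

1. Use the lysates as they are, because refolding does not remove the detector's epitope.
2. Titrate them beside the standard and blanks, so that readings fall in the linear range.
3. Multiply each interpolated concentration by its dilution factor to recover the lot's concentration.
4. Record it as total F, since it says nothing about conformation.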